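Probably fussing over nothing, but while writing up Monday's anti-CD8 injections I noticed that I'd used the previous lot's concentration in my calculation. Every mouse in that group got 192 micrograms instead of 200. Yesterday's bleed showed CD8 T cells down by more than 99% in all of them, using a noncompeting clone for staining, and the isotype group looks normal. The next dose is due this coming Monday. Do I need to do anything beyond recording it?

No, recording it is enough. A dose of 192 micrograms is only 4% below target, comparable to ordinary syringe error, and 200 micrograms is a conventional dose that generally depletes with room to spare. More importantly, your bleed shows that it worked. You have over 99% depletion in every mouse, and the noncompeting clone means that you're seeing real cell loss rather than masking by the injected antibody.

There's no reason to top up, take an extra bleed or exclude any animals. Give the usual 200 micrograms on Monday as scheduled, without adding the missing eight.

While you have the notebook open, these will finish the job:

- Add a dated note with the intended and actual doses, both lot numbers and concentrations, and the bleed result.
- Update the concentration in your calculation sheet and check it against the vial, so the old value doesn't carry forward. The next lot could differ by much more.
- If you have any diluted antibody left from that preparation, label it with its true concentration.

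For the entry, something like this would do: "Anti-CD8 given at 192 micrograms per mouse instead of 200 because the previous lot's concentration was used. Blood CD8 T cell depletion exceeded 99% in all treated mice, confirmed with a noncompeting clone. Calculation corrected for subsequent doses."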